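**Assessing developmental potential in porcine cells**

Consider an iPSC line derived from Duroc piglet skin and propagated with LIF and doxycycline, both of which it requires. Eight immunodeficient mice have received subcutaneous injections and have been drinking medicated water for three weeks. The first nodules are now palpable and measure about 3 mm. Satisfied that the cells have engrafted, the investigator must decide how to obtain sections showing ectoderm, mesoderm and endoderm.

Doxycycline should continue until each tumor approaches 10 mm, within humane limits, which may take about seven weeks from injection. Engrafted cells can remain transgene-dependent, so stopping now for a month of differentiation could leave too little to examine. At the target size, give plain water and measure daily. Harvest a week later, when markers of all three layers may already be present, or earlier if the diameter halves or reaches 5 mm. Because evidence for these intervals is limited, check them against the line's own growth and regression.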